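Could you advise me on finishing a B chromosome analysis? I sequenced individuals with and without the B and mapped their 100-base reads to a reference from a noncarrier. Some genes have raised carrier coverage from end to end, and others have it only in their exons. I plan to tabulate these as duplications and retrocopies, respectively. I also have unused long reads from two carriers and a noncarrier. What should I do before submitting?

Hold back the retrocopy labels until you have aligned those long reads in two ways. Your second group may include complete duplicates whose introns are so divergent that their short reads never mapped. Even crisp exon boundaries cannot exclude this, because conservation can end abruptly near splice sites.

Begin with a genomic aligner and compare carriers with the noncarrier. Move a gene to the duplication column if its excess now spans the introns and those introns carry many more variants than the exons.

Next, run GMAP separately on candidate reads, keeping the clipped and unmapped ones. Its splice-aware alignment can recover reads running straight from one exon into the next, which are your evidence for retrocopies. Default NGM-LR or BLASR runs can lose these, so flat long-read coverage rules nothing out.

Require each call to fit all the alignments and hold in both carriers. Add a third column for amplified exons that could reflect either structure. How often coverage misleads has not been measured, and the known examples come from one fish group, so decide gene by gene.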